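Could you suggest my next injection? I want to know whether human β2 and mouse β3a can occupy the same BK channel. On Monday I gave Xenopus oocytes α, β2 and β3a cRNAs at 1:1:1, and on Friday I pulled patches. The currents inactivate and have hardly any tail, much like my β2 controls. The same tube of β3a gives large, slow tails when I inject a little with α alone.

Inject much more β3a. Although it expresses well alone, β2 has roughly a fourfold or greater advantage in competition, so equal doses hide β3a.

Hold β2:α near 1:1 and use β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, keeping the same stocks and oocyte batch. Convert the injected amounts, Q2 and Q3, into an effective β2 fraction, p = sQ2/(sQ2 + Q3). Then follow removal of inactivation by trypsin, and compare mixed and segregated models using p. Give each model one fitted advantage, s, across all ratios. Uncorrected ratios can make both models fail.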